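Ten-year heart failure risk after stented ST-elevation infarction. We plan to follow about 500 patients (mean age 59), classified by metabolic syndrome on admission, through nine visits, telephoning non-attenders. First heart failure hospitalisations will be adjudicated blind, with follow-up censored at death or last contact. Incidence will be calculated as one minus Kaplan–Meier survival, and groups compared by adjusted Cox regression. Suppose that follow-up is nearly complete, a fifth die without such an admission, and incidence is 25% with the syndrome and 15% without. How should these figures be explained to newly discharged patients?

Kaplan–Meier estimation assumes that censored patients go on to have events at the same rate as those still being followed. That is reasonable for someone who moves away, but someone who has died cannot be admitted. One minus Kaplan–Meier therefore describes a hypothetical population in which nobody dies first, and overstates the proportion actually hospitalised.

Would the difference matter here? With few deaths it would be negligible, but a fifth of this cohort dies without an admission. If deaths and admissions are spread through the decade and mortality is similar in both groups, the true risks would be roughly 22% and 13%. Deaths concentrated early would push them towards 20% and 12%, whereas admissions concentrated early would leave them nearer the original figures. The inflation is modest, but it changes the numbers patients would hear, and complete follow-up does not remove it.

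The 25% and 15% should therefore be recalculated before being quoted, using Aalen–Johansen cumulative incidence with death as a competing event. No new data are needed. The Cox model remains valid for comparing admission rates among those still alive and not yet admitted.

If the rough correction holds, tell patients: “Of 100 people like you with metabolic syndrome, about 22 are admitted with heart failure within ten years, compared with about 13 without it.” Explain too that about 20 in 100 overall die without such an admission, so avoiding admission does not always mean staying well.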